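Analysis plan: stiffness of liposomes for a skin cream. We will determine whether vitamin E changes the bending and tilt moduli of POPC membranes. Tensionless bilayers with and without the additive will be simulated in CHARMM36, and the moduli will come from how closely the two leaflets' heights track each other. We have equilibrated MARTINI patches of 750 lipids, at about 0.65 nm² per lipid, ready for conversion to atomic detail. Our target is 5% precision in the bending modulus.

We will rebuild the patches at a larger size before production. Leaflets undulate together only below a decoupling wavevector, qd, which depends on the force field. For DPPC it is about 1.1 nm⁻¹ in MARTINI and 0.82 nm⁻¹ in CHARMM36. Since the required lipid count scales as 1/qd², a direct conversion could leave us with about half the membrane we need, however long we ran it.

1. We will provisionally take qd = 0.82 nm⁻¹ and admit only q < 0.9qd, or 0.74 nm⁻¹. This value rests on limited evidence for DPPC alone, so each of our compositions will need its own fitted qd.

2. For N total lipids of area a, we will calculate L = √(Na/2) and list q = (2π/L)√(i² + j²) for integers i and j. Three fitted parameters require at least four distinct nonzero magnitudes. The existing patches admit only 0.40 and 0.57 nm⁻¹. We will start with 1,800 lipids, which admit four, plus a fifth at the boundary.

3. We will budget a microsecond or more per system and extend as the errors require, because the longest waves relax much more slowly than in MARTINI.

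4. From the Fourier amplitudes of the two phosphorus surfaces, we will calculate C(q) = Re⟨h₊(q)h₋(q)*⟩.

5. We will fit L²q⁴C(q)/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴], leaving the bending modulus κ, the tilt modulus κθ and qd free.

6. We will reset the window using the fitted qd and refit. If fewer than four magnitudes survive, we will enlarge that system.

7. We will estimate errors by comparing wavevectors of equal magnitude and varying the fitted range. If qd lies near √(κθ/κ), we will report that κθ and qd trade off.

We will attribute a change in stiffness to vitamin E only if both systems pass the count and the difference clearly exceeds these errors.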